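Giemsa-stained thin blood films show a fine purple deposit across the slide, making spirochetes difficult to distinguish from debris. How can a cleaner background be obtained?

This is most likely stain precipitate. Filter the Giemsa stock, dilute it to 3 to 5% in pH 7.2 buffer just before use, and stain methanol-fixed films upright in a Coplin jar for 30 to 45 minutes. Then flood the jar with buffer until it overflows, because lifting slides through the surface scum coats them. Rinse briefly and dry upright.

If the deposit persists, stain a clean blank slide. Deposit on that calls for fresh stock and buffer, whereas a clear blank suggests dirty slides or poor fixation, so use cleaned slides and fresh absolute methanol.

Existing films can often be rescued with a one or two second dip in methanol and an immediate buffer rinse. Try a spare first, as the spirochetes may fade and need restaining.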